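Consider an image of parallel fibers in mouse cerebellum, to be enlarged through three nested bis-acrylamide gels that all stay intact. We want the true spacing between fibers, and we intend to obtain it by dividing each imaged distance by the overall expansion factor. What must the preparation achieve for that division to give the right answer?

Imaged distance equals true distance times local expansion, so swelling must be uniform. Each gel, however, retains bound vinyl groups that can join the next polymerization, possibly tying the networks together and restraining them. This suggests consuming those groups with radicals while monomer is absent. Such quenching does improve fidelity in mouse brain, as judged at the bench rather than quantified. Therefore, before both the second and third castings, incubate in 0.2% ammonium persulfate and 0.2% TEMED in water for 2.5 hours at 37 °C. Then wash in water, first warm for 30 minutes and next at room temperature.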